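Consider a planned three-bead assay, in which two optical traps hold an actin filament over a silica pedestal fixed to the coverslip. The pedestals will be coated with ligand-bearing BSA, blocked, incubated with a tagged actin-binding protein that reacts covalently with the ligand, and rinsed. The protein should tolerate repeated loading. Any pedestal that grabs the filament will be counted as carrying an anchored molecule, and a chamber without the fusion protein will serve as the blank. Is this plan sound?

The customary reasoning says that if the blank is silent, every grab comes from an anchored molecule. Its flaw is that the blank tests only whether binding needs the fusion protein, whereas the claim is that binding needs the covalent link. In optical traps, blocked BSA-coated silica exposed to an ezrin fusion can bind actin once without any ligand. This has been noted only in passing, so its frequency on these pedestals must be measured.

The method follows from what a grab can tell us.

First, a grab shows that something connected filament to pedestal, and its end does not show which link broke. To learn what happens without anchoring, remove only the anchor. Prepare pedestals with ligand-free BSA, then block, add the full fusion and rinse exactly as before. The tag alone will not serve, because it has no actin-binding domain to give away its presence.

Second, the background may be uncommon, so survey about 50 to 100 pedestals of each kind before rejecting any.

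Third, an intact, anchored molecule remains available after release. If it binds randomly with a mean interval τ, the chance of no further event during testing time t is exp(−t/τ). At t = τ, that is about 37%, so a brief look makes good molecules appear to bind only once. Estimate τ from repeating pedestals and continue for about 10τ after every first event. A typical molecule will then rarely be missed, although a slower one might be.

Fourth, repetition is informative only if the two preparations differ in it. Should ligand-free pedestals repeat, improve the washing or blocking. Should lone events be common only with ligand, investigate slow rebinding or pulling damage. Should the control be silent and lone events rare, keep the original count and give an upper bound on background.

The plan therefore needs the extra chamber. If its pedestals bind once while coupled ones repeat, count those with at least two events as active. Since that rule has no proven gain in accuracy, list the single-event pedestals separately and report both totals.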